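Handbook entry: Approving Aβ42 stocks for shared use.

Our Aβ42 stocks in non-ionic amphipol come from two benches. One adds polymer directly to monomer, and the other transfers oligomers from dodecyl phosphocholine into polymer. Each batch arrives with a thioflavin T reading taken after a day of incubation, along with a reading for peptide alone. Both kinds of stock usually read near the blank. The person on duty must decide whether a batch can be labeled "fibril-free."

1. Examine the batch by negative-stain electron microscopy before approving it. A stock can be full of fibrils and barely light up the dye, possibly because polymer covers the binding grooves. Repeat readings cannot expose this. Sample the batch and the peptide-only control together, once the control has formed fibrils. Start by diluting to about 15 μM, adsorbing for one minute on glow-discharged carbon grids, and staining with 0.75% uranyl formate. Compare several fields and note any particles lining the fibrils.

2. Check how the batch was made. Monomer mixed with amphipol can fibrillate extensively, so even a slight rise is suspect. Oligomers formed in detergent, given polymer, and then stripped of detergent with adsorbent beads are expected to stay fibril-free. Fluorescence hardly separates these outcomes.

3. Prepare a grid of amphipol alone. Empty particles and trapped oligomers can both appear as spheres about 5 nm wide. Be cautious with any sample still in detergent, because staining dilutes the detergent and may distort the oligomers.

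4. Judge the images and readings together. Reject a dim batch with abundant fibrils. For a dim batch without them, identify the soluble species by size exclusion chromatography plus NMR or limited proteolysis, since the grid cannot establish its structure.

5. If a number is needed, pellet the aggregates and calculate the sedimented fraction as 1 − (supernatant concentration / total concentration), which avoids the dye. You can also add polymer to preformed fibrils and look for signal loss, though a steady signal does not exclude coating during growth. Both are suggested supporting checks.

6. Record only "reduced thioflavin T fluorescence" until an independent method agrees. The evidence for hidden fibrils is qualitative, covers one peptide and polymer at pH 9, and does not prove coating. Validate each formulation before relying on the dye alone.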